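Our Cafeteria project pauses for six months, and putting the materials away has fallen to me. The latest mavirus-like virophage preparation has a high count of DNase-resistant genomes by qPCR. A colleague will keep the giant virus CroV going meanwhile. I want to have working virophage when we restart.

Such counts come from DNA protected inside particles, whether or not they can infect. Frozen filtrate could therefore count well yet be useless, since freezing reportedly abolishes infectivity, though evidence is sparse. I'll instead filter out CroV with two 0.22 µm passes, let the virophage integrate for a week into Cafeteria lacking inducible virophages, then clone and cryopreserve qPCR-positive cells. To restart, I'll induce thawed carriers with CroV and amplify once in unmodified host plus CroV, keeping virophage multiplicity at 0.01 or less. I'll test one vial before we stop.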